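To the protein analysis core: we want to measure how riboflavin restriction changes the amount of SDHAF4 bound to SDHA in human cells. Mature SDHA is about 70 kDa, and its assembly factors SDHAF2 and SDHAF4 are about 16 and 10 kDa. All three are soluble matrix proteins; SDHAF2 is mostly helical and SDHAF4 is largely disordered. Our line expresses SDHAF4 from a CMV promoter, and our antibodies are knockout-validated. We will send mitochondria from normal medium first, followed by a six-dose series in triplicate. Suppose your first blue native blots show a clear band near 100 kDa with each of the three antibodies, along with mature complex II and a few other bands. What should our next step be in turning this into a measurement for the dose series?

Start with the masses. SDHA with SDHAF4 comes to 80 kDa, with SDHAF2 to 86, and with both to 96. A blue native gel may not separate these, so three antibodies at one position do not establish a three-protein complex. That matters little here, because SDHAF4 in either complex counts as bound.

What would matter is unbound SDHAF4 at the same position. Could a 10 kDa protein run that slowly? A disordered chain of about ninety residues has a radius of roughly 2.5 nanometres, against about 4 for a folded 100 kDa protein. Expansion alone might therefore place it around 30 or 40 kDa.

But migration also depends on charge, much of it supplied by Coomassie binding to hydrophobic surfaces. A soluble, disordered protein may take up little dye and lag well behind the position its size predicts. The remaining factor of about three is within reach, so the markers cannot settle this. Results differ between labs, however, on whether unbound SDHAF4 actually runs there.

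Now consider the amounts. A CMV promoter could make SDHAF4 abundant, while most SDHA normally sits in mature complex II. If SDHAF4 exceeds available SDHA fivefold, at least four fifths of it is unbound. Should that pool run near 100 kDa, even complete loss of binding might barely change the band, and triplicates would faithfully repeat the error.

The other worries are smaller. Knockout validation makes cross-reaction unlikely, although it says nothing about partners. Differences in antibody affinity drop out when you compare one antibody across doses. Riboflavin restriction may lower SDHA itself, but any resulting loss of complex is part of what you want to measure.

So before sending the series, knock out SDHA in your expressing line and run those mitochondria beside the parental sample, probing for SDHAF4. Confirm on a denaturing blot that SDHAF4 is still present, since degradation would also erase the band. If the band disappears while the protein remains, quantify it across the doses. If it persists, it cannot serve as your binding measurement. I think a real complex is somewhat more likely than not, but I am confident that the doubt justifies this comparison first.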